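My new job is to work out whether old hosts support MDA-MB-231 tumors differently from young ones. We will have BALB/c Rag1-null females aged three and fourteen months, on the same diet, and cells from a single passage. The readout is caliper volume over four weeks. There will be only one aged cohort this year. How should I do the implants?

Age belongs to the entire animal, yet I'll be reading it through whichever tissue receives the cells. A graft's dependence on its host varies with its surroundings, so a real difference can vanish at a particular address. If ageing alters mammary stroma and I inject under the skin, or the other way round, I'll underestimate the effect and spend the cohort concluding that age is irrelevant.

Can I just choose the more sensitive site? There isn't a consistent one for this line. Rag1-null backgrounds can separate in the flank while looking equal in the fat pad, and loss of host integrin α11 can register only in the fat pad. Neither tells me what age will do, so masking is a possibility I have to check.

I'll split both age groups at random between flank and fourth fat pad, each mouse getting 2.5 million cells in 100 µL PBS. First I'll pilot both sites in young mice to estimate variance and timing. Volume will be length × width²/2, with the main comparison near day 21, and I'll test the age-by-site interaction on the log scale. If old and young match somewhere, my summary will name that site and claim nothing about the other.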